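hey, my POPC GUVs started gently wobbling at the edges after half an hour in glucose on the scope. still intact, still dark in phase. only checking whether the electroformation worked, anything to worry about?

Nothing to worry about, your electroformation worked. Intact vesicles that stay dark in phase are still holding their sucrose, and gentle wobbling is normal thermal fluctuation of a floppy POPC membrane.

Most likely a little water has evaporated, concentrating the glucose outside and deflating the vesicles just enough to give them some spare membrane.

Go ahead and use the batch. If you want them to stay round for longer sessions, seal the chamber with a coverslip and grease, and match the glucose osmolarity to the sucrose inside.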